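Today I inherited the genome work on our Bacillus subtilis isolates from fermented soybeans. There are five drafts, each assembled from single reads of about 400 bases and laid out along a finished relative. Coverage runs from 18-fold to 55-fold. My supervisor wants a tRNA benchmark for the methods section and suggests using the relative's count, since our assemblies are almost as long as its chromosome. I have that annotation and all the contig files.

Length reassures me very little, because tRNAs crowd into small regions these reads cannot resolve. Bacillus keeps many beside its rRNA operons. I will take the relative's total and remove all tRNAs in those operons and in repetitive arrays of roughly read length or more. I won't keep one of each, since contig-breaking arrays generally disappear outright, even at high coverage. E. coli K-12 loses about half this way, but I need my own figure, so I will check the contig breaks and use the median of my trustworthy drafts.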